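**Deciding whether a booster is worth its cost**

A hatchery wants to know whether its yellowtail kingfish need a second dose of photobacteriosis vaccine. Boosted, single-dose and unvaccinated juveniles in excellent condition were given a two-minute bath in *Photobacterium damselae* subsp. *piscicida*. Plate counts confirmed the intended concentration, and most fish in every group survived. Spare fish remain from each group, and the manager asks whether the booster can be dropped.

**Action:** Repeat the challenge, giving each anesthetized fish a single 1–2 mm scalpel cut on the tail immediately before its bath. Obtain ethical approval for this, and blind the operator.

**Reason:** When controls survive, a booster has no chance to show a benefit. The bacterium seems to penetrate sound kingfish skin poorly, and short baths leave mortality low and irregular even at 10⁷ CFU/mL. Adjusting concentration becomes useful once every fish has the same entry site.

**Setup:** First try tenfold steps from 10⁴ to 10⁷ CFU/mL on about 20 cut, unvaccinated fish each, split between two tanks. Include uncut fish, since support for wounding is limited. Select the dose killing 60–80%.

Stock every tank equally with all three marked groups, as infection seldom passes to uninjured tankmates. Keep cut, sterile-bath fish in those tanks and on separate water to distinguish spread from handling losses.

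**Decision:** Compare the schedules by relative percent survival, 100 × (1 − vaccinated mortality/control mortality). Tell the manager that this test may miss protection acting in the skin.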